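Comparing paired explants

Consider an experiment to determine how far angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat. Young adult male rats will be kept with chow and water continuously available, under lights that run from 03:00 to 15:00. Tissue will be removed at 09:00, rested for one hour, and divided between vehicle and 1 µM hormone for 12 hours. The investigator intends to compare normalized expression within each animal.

This design can be used as written. Angiotensin II can appear inactive when perirenal fat is collected at lights-on, at mid-dark or after a 12-hour fast, whereas it lowers LPL mRNA in fat from fed rats taken 6 or 12 hours after lights-on. Here, 09:00 falls six hours into the light phase and the donors have food, so that difficulty does not arise.

The investigator should keep the morning dissection, calculate the ratio of treated to vehicle expression for each rat, and summarize the ratios on a log scale across animals.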